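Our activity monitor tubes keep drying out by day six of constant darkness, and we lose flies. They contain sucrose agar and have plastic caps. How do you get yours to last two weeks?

The usual fix is to seal the food end with wax, because plastic caps often leak enough to dry a small plug within a week. Dip the outer 5 to 10 mm of the food end in melted paraffin two or three times, let it set, and check for pinholes. If you'd rather keep the caps, replace any that are loose or split and wrap the joint tightly in Parafilm.

Use 5% sucrose with 2% agar, and fill about 2 cm, or roughly a third of a standard 65 mm tube, keeping the food well clear of the beam. Let it set and the condensation clear before loading, so flies don't get stuck. Make tubes within a few days of the run and store them at 4°C in a sealed box, then bring them to room temperature before use. Close the other end with a snug cotton plug, which still lets air through.

Next, check the incubator with a hygrometer. Aim for 60 to 70% relative humidity at 25°C, since fan-driven incubators can run far drier. A wide tray of water on the bottom shelf usually helps, and it should hold enough that you needn't open the door during darkness. Keep the monitors out of the direct airflow, and avoid condensation on the electronics.

The pattern of failure tells you which fix matters most. Scattered dry tubes suggest bad seals, uniform shrinkage suggests low humidity or too little food, and losses on one shelf suggest a draft or warm spot. To check, weigh ten capped and ten waxed tubes without flies, then reweigh after three days in the incubator.

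With a good seal and humid air, two weeks is routine. For much longer runs, transfer flies to fresh tubes around day ten under dim red light and exclude that day from analysis. Use males or virgins where you can, since larvae from mated females churn the food and trigger false counts.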